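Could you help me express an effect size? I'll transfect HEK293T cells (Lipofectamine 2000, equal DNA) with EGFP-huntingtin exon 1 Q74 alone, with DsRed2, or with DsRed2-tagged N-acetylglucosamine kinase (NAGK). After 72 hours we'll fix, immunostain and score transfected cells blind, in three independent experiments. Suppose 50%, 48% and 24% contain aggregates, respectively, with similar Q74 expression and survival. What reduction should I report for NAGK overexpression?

Your final number is the fraction of transfected cells with a visible inclusion, so it helps to follow Q74 from plasmid to score. Less plasmid delivered, or competition from a second expression construct, could mean less protein and fewer aggregates. Your DsRed2 arm carries a comparable burden and Q74 expression is similar, so this is unlikely to explain a halving.

Once made, Q74 can stay diffuse, be degraded, form small oligomers or collect into inclusions. DsRed2 forms tetramers and could conceivably disturb that balance itself. However, it would need to remove about 24 percentage points to explain your result, and on its own it moves the score only from 50% to 48%. The fusion could behave differently from untagged NAGK, but nothing here suggests that the tag supplies the effect.

Next, cells carrying inclusions could die or wash away during fixation and staining, since HEK293T cells detach easily. Going from 48% to 24% by that route would require losing about two thirds of the aggregate-bearing cells, or a third of all transfected cells, selectively in the NAGK arm. That is hard to reconcile with similar survival. At scoring, EGFP reveals inclusions even if antibodies penetrate them poorly. Oligomers too small to resolve go uncounted, which limits the claim to visible aggregates.

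I would report a 50% relative reduction in the proportion of transfected cells containing aggregates, using DsRed2 as the matched control: (48 − 24)/48. That is an absolute fall of 24 percentage points, or a ratio of 0.50, with the confidence interval calculated across your three experiments. You could write, "DsRed2-NAGK overexpression halved the proportion of transfected cells with visible Q74 aggregates at 72 hours, from 48% to 24%, while DsRed2 alone had little effect."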